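When validating a phosphosite antibody by immunostaining, it is natural to expect wild type to stain wherever its tag is brightest and phosphosite mutants to stay blank. The phospho-S310/S311 antibody against the kinase D6PK breaks both expectations. In fixed Arabidopsis roots overexpressing YFP–D6PK, it leaves the protein unstained at the plasma membrane of untreated cells but stains internalized protein after brefeldin A (BFA). The aspartate mimic, SSDD, stains at the membrane where wild type does not.

The antibody can differ from the tag because it needs phosphate or aspartate at these sites. On blots, it binds SSDD efficiently and does not bind the alanine variant, SSAA. It also binds wild-type GST–D6PK, which comes from E. coli already phosphorylated, and λ-phosphatase strongly reduces that signal.

Phosphorylated D6PK may be a transient internal pool that BFA traps, which fits the less efficient internalization of SSAA. This isn't established, and the phosphorylation could instead arise during treatment. The mimic's permanent epitope is a likely but unproven explanation for its membrane staining.

For D6PK, and as a starting point for similar proteins with BFA-sensitive cycling, do the following.

1. Treat wild type with 10 µM BFA for 30 minutes alongside a mock control, and measure colocalization with the tag. Expect clear internal staining, with the antibody–tag correlation rising from moderate to strong.
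2. Blot wild-type, phosphatase-treated, alanine and aspartate proteins together, and stain the mimic if it is recognized. Mimic staining demonstrates detection, not phosphorylation.
3. Give the same BFA treatment to a knockout that also lacks relatives sharing the epitope. The d6pk d6pkl1 d6pkl2 mutant works for this and gains no cytosolic signal.

Unless PDK1 is restored, BFA reveals no staining in the root epidermis or cortex of pdk1 pdk2 plants, which lack the upstream kinases and have partly BFA-insensitive D6PK trafficking. Don't assume that the pattern holds for other antibodies, proteins or organisms. Untreated wild type remains a sensible positive control for a stably phosphorylated protein, and a mimic that the antibody ignores can still serve as a negative.

Before claiming where phosphorylated protein normally resides, blot membrane and soluble fractions from mock- and BFA-treated samples prepared with phosphatase inhibitors. Probe for both phosphosite and tag, looking for a phosphatase-sensitive band that is present without BFA.

If blots show phosphate dependence, and BFA-treated wild type gains internal staining that follows its tag while the treated knockout gains none, accept the run, even when wild-type membranes are blank and the mimic stains there.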